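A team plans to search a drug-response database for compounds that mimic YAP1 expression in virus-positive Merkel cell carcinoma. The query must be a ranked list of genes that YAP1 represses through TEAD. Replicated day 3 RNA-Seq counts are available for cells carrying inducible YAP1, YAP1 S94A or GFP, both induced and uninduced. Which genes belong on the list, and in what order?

Start with one gene. Its log2 expression after induction is the line's starting level, plus a shared induction effect D, plus the expressed protein's effect. Taking L = log2(induced/uninduced) removes the starting level:

L(GFP) = D

L(YAP1) = D + W

L(S94A) = D + M

Subtracting mutant from wild-type leaves W − M, which equals W only when M is zero. Losing TEAD binding does not guarantee this. In these cells, S94A can increase T antigen transcripts that YAP1 decreases. For other genes, M has to be estimated.

A gene with W = 0 and M = 1 would therefore look twofold repressed, and the search would reward drugs for copying something YAP1 never did.

Subtracting L(GFP) from each construct recovers W and M separately. Select genes with W ≤ −1 and two-sided adjusted P ≤ 0.05. Discard those that the mutant also lowers by these criteria, since shared decreases suggest stress or TEAD independence. Keep those that it raises, because opposite signs support TEAD-dependent repression. Rank the remaining genes by W, most negative first.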